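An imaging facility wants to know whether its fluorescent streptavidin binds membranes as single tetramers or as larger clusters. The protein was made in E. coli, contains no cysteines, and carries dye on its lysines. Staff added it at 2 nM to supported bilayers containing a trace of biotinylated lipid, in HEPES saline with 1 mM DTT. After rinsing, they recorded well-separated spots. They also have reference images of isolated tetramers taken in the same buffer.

Most people would count the spots and compare their brightness with the reference, and that is correct here.

The reasoning starts from the fact that light from separate tetramers adds. If one tetramer has mean brightness b and variance s², a cluster of n independently labeled tetramers has mean nb and variance of about ns². Subtract background, then fit the histogram with components centered at b, 2b and so on. Their areas give the share of each size, after correction for unlabeled protein. Dividing the spot count by the imaged area gives density.

This calculation describes only molecules that survive rinsing, so it can mislead when the buffer weakens attachment. That can happen with nanomolar gasdermin D, whose insertion depends on cysteines and whose spot count can fall in 1 mM reductant. Findings differ between groups, so anyone imaging that protein should compare both buffers.

Streptavidin, however, attaches by binding biotin, and it has no cysteine chemistry for DTT to disturb. The reference also shares the sample's buffer. Keep the DTT and fit the existing images.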